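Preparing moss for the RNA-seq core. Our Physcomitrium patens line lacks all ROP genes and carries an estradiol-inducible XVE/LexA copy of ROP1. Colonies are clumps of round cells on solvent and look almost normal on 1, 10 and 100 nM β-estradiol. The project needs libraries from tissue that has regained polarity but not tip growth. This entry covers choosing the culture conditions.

Growth is already almost normal at the lowest dose, so the wanted state probably lies below 1 nM.

1. Plate 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM, because a doubling can change developmental state.
2. Add 5 nM and 1 µM, since some lines plateau late. If 1 µM adds expression or rescue, titrate between 1 nM and 1 µM.
3. Choose the library dose by microscopy, looking for polarized cells without tip growth, because RT-qPCR may not distinguish low doses.
4. Recalibrate for each line, since thresholds may not transfer.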